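Resazurin is supposed to count living cells, which turn it fluorescent. Yet hormone-deprived prostate cancer monolayers given anti-androgens can glow more without multiplying, apparently because each cell processes more dye. Measuring DNA gives a better count.

NADPH fluorescence is supposed to follow an enzyme as it consumes that cofactor. With a slow enzyme and the inhibitor indomethacin, which dims the light itself, calculated rates can even turn negative, and one has to measure the product instead. Both drugs interfere with the reporting, and both remedies go around it.

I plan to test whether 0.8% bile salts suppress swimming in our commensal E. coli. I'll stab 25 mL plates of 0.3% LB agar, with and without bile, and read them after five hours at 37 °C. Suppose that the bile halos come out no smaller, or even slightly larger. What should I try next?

More replicates would leave me with the same reporter. My equivalent of fluorescence is distance covered through agar, and bile salts can weaken this gel at both 0.1% and 0.8%. Easier passage probably inflates the halo, so I could abandon a real suppression. The size of that bias is unknown, so I can't subtract it.

I could go around it by growing cells with and without bile, washing them, and promptly stabbing bile-free plates. But that removes the treatment too, and a reversible effect might disappear before even an early reading.

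The closer match to measuring DNA or product is watching the cells themselves. I'll grow and keep them in broth with or without 0.8% bile, film them, and let motile fraction and speed decide whether swimming is suppressed.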